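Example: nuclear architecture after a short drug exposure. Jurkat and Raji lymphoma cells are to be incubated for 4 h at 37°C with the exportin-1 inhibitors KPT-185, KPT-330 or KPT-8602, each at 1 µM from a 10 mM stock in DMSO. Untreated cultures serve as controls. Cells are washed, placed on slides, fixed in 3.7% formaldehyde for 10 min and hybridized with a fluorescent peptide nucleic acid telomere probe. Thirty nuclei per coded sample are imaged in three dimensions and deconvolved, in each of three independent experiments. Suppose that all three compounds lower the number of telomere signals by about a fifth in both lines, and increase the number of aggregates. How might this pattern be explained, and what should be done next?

Let's begin with what counts as one signal. Telomeres closer than the microscope can resolve merge into a brighter spot, so clustering gives both fewer signals and more aggregates. Four hours is far too short for replication-driven shortening to erase a fifth of the signals.

Our controls lack DMSO, so could the solvent be responsible? Diluting 10 mM to 1 µM leaves 0.01%, roughly a hundredfold below the concentrations commonly used to drive differentiation. It is shared by all three treatments, but a 20% change at that dose is very unlikely.

We should also consider whether the nuclei themselves changed. Shrinkage or early apoptotic condensation could crowd telomeres together. A major cell-cycle redistribution is unlikely within four hours, and apoptosis would have to affect a substantial share of the scored nuclei, which should be apparent in their morphology and volumes.

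Our likeliest reading is therefore that exportin-1 inhibition reorganizes the nucleus and brings telomeres closer together, perhaps through retention of exported proteins. Next we check the existing images: clustering should preserve total telomere intensity per nucleus while increasing intensity per spot, and should persist among intact nuclei of similar volume. Then we run a time course with cleaved caspase-3, DNA content and an export reporter, including matched DMSO as routine. Because the compounds share a chemical class, resistance in cells carrying exportin-1 C528S would be the strongest test of target dependence. We would need metaphase spreads before calling any aggregates fusions.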